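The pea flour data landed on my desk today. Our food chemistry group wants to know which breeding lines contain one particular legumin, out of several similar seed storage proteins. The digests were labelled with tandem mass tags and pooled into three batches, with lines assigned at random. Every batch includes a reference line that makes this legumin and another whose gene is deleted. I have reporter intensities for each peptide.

The pooling matters most here. Even in separate runs, a missing family member can yield a few unique peptides, so I could trust neither two as proof of presence nor zero as a requirement for absence. With separate runs, I would read patchy coverage of its distinguishable sequence plus trace abundance as probable absence.

These batches mix positives and negatives, though, so a negative channel could show around nine-tenths of the detected peptides, probably through co-isolation and reporter interference. Coverage cannot decide this.

I will keep peptides exclusive to this legumin and divide each intensity by the same peptide's intensity in that batch's deletion line. Lines consistently well above it are provisional positives, and lines resembling it are probable negatives. The gap could approach tenfold or shrink to about twofold for weak peptides, so I will judge it from each batch's references and leave intermediate lines unresolved.

I will also check loading with an abundant legumin common to all lines, then request sequencing to confirm the calls.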